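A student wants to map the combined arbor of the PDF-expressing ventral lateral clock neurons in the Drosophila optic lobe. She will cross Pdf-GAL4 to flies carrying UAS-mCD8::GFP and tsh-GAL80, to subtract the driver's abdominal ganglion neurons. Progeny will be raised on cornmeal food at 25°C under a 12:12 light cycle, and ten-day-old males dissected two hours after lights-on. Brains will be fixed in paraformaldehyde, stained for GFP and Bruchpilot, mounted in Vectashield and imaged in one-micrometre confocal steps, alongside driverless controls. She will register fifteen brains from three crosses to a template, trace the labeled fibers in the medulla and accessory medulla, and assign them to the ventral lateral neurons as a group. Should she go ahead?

GFP will mark the membrane of any cell with enough unopposed GAL4, so I start by asking whether anything other than ventral lateral neurons could put labeled fibers in the medulla or accessory medulla.

Pdf-GAL4 labels the large and small ventral lateral neurons, along with abdominal ganglion cells and a transient tritocerebral group. The abdominal cells project toward the viscera, so even incomplete suppression by tsh-GAL80 should not contaminate the optic lobe. The tritocerebral cells normally die within the first days of adulthood and arborize away from the medulla, making them an unlikely source at ten days. Leaky reporter expression, tracheal autofluorescence and nonspecific antibody binding should appear in the driverless brains. Without the intended neurons, I would expect no comparable arbor there, and she can follow the main fibers back toward their distinctive cell bodies.

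Could part of the arbor be hidden? GAL80 would erase any target cell that expressed it, but tsh-driven suppression acts mainly in the trunk nervous system and should spare these neurons. Membrane-bound GFP with antibody amplification shows fibers regardless of their peptide content. One-micrometre steps may merge the finest neighboring branches, but they are adequate for mapping the territory, and Bruchpilot provides landmarks for registration to correct modest mounting distortion.

The arbors can remodel over the day, but fixing age, sex and dissection time gives her a well-defined snapshot. Large and small cells overlap in the accessory medulla, and fibers arrive from the opposite hemisphere, which would matter if she assigned branches to a subtype or side. She is assigning them only to the group, so that ambiguity does no harm.

I would tell her to go ahead as planned. I am quite confident that the risk of misattributing these fibers is low and that the map will represent the combined arbor in these flies.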